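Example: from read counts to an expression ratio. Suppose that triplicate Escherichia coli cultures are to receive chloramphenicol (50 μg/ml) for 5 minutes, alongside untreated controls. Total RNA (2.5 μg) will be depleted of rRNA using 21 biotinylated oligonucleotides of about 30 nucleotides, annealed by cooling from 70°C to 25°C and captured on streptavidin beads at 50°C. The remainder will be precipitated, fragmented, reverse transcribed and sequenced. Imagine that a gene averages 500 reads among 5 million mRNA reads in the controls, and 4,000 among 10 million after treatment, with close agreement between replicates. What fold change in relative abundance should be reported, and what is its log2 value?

The counts must first be put on the same scale. The control has 500 reads among 5 million, or 100 per million, and the treated sample has 4,000 among 10 million, or 400 per million. The raw eightfold difference therefore includes a factor of two from sequencing depth. Gene length cancels because the same gene is being compared.

From the cell's side, chloramphenicol enters quickly and stalls elongating ribosomes. Over five minutes, transcription continues, rRNA synthesis tends to rise, and messages are stabilized or degraded according to how their ribosome protection changes. Since many E. coli mRNAs have half-lives of a few minutes, there is ample time for a real shift. This could change the total mRNA pool, so a larger share need not mean proportionally more copies per cell or faster transcription. The requested quantity is relative abundance, however, and these effects are part of the response being measured.

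The cells would also respond to a slow harvest, during which they could become cold or short of oxygen. Rapid, identical stopping of both groups prevents this, and nothing described suggests unequal handling.

After extraction, the RNA no longer responds biologically, but a message partly complementary to a capture oligonucleotide could be lost on the beads. Capture at 50°C discourages short matches, and any constant fractional loss cancels between conditions. Creating a fourfold effect would require very different recovery of the same sequence under the same protocol, which is unlikely. Differences in leftover rRNA are already excluded by using mRNA reads as the denominator.

The result to report is a fourfold increase in relative abundance after chloramphenicol, from 100 to 400 reads per million mRNA reads, with a log2 fold change of +2.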